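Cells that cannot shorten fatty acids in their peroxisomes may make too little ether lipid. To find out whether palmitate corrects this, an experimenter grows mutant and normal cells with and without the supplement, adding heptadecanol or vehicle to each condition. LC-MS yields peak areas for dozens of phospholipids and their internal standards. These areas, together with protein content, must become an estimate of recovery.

Start with one peak. Its area depends on sample size and analytical recovery, so calculate, in arbitrary units:

A = (peak area / same-class standard area) × standard amount / mg protein.

Heptadecanol gives new ether lipids an odd carbon count, but some signal exists without it. Net synthesis is therefore S = A(labeled) − A(vehicle).

The alcohol enters both phosphatidylethanolamine (PE) and phosphatidylcholine (PC). If w is PE's share of their labeled signal before supplementation, then:

Fold change of the sum = w × PE fold change + (1 − w) × PC fold change.

In the mutant, palmitate brings PE nearly back to normal while PC's fold change stays near one. The sum must therefore understate PE recovery. In normal cells, PC falls markedly and PE only slightly, so the summed reference sinks too.

It follows that the classes need separate readouts. Judge rescue from the mutant's own increase in S for PE(O-39:7), set beside both untreated and supplemented controls. Report PC(O-37:4) as secondary. These responses are known only from limited HeLa work, so inspect both classes in any other system.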